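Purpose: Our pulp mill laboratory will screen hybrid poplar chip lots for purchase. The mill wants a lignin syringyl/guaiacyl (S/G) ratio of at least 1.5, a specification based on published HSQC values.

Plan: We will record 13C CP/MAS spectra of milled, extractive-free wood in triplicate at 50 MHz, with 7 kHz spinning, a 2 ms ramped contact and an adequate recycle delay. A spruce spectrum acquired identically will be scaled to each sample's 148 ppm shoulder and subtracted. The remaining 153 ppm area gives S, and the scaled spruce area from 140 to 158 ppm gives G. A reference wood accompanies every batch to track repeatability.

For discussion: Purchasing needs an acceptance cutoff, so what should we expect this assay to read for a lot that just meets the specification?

Our subtraction treats the whole 148 ppm shoulder as guaiacyl, but in poplar some of it is syringyl. Carbons 3 and 5 of an S unit appear near 153 ppm when its phenolic oxygen is etherified, and near 148 ppm when it is free. Scaling spruce to that shoulder therefore counts free phenolic S as G and also removes too much of the 153 ppm peak. Both errors lower our ratio, although results differ between laboratories on whether softwood subtraction underestimates S/G overall.

The acquisition itself worries us much less. At 50 MHz, spinning at 7 kHz puts sidebands 140 ppm from their parent peaks, clear of our window. The recycle delay is adequate, and we are comparing similar nonprotonated carbons, so differences in cross polarization should be modest. Each unit contributes two carbons to its assigned area, so no factor of two is missing. Triplicates and the reference wood will show that we are consistent, but cannot reveal a bias shared by every run.

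We can estimate the size of that bias by imagining a lot with 60 S units and 40 G units. If a tenth to a fifth of the S is counted as G, we get between 54 over 46 and 48 over 52, or about 1.2 to 0.9. Those fractions are assumptions, and the actual transfer also depends on line shapes. HSQC has its own bias, since it tends to underrepresent rigid, condensed lignin rich in G. A lot reading 1.5 by HSQC could therefore come out lower still in our assay.

We should expect a borderline lot to read around 1.0, plausibly 0.8 to 1.2. We are confident about the direction but only moderately sure of the size, and a cutoff of 1.5 would very likely reject good wood. We should give Purchasing 1.0 as a provisional figure, and set the binding cutoff by running several poplar lots spanning the specification through both our assay and the HSQC procedure behind it.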